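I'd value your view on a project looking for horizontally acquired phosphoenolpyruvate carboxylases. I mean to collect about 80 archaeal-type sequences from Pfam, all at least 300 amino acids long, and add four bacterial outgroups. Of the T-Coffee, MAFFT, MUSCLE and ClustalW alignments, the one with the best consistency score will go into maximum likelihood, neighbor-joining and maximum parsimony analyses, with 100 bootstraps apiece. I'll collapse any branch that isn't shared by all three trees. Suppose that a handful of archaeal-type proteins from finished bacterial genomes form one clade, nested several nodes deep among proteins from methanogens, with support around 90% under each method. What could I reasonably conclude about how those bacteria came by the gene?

Let's follow the gene itself. If it had passed vertically from the common ancestor of bacteria and archaea, its bacterial copies should branch apart from the archaeal ones. Instead, we find them in a handful of bacteria, with methanogen proteins as successive relatives. Vertical descent would need ancient duplications and many losses, whereas transfer needs as little as one move between domains. Finished genomes also make stray archaeal DNA an unlikely explanation.

Next, the sequence passes through our alignment, where its residues could be paired with the wrong neighbours. All three tree methods would inherit that error, so their agreement doesn't exclude it. However, the worst alignment problems lie between the archaeal-type and bacterial-type enzymes, while our clade is placed by comparisons within the archaeal-type family. With at least 300 residues per protein and the most consistent of four alignments, errors would have to favour the same methanogens across many columns to produce this nesting at 90% support. Scattered misalignment is much more likely to blur the branches.

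We should also ask what happened after the gene arrived. Adapting to a new host could have accelerated its evolution, and our distant outgroups could attract long branches or misplace the root. But that attraction would tend to pull the bacterial copies towards the base, whereas we find them several nodes deep. Undoing the nesting would require moving the root onto or very near that small bacterial group, and we would still have its sparse distribution to explain.

We can therefore reasonably conclude that these bacteria obtained the gene by horizontal transfer from an archaeon, most likely a methanogen or a close relative. Their single clade suggests one acquisition, followed by inheritance or, if the bacteria are unrelated, further transfers among them. The tree doesn't identify the exact donor species, the date or the mechanism.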